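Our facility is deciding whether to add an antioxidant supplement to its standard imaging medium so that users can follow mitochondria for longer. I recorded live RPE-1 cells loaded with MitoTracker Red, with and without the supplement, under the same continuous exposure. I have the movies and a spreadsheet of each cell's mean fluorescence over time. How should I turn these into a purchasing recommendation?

Remeasure the movies before deciding. Photodamage can send this dye into the endoplasmic reticulum, where it still contributes to your spreadsheet values. A supplement that prevents leakage could therefore look useless, or even harmful.

Segment mitochondria at each time point with one automatic rule for both media, rejecting masks that include reticulum. Plot their background-subtracted mean as a percentage of baseline, alongside your cell averages. Assess fluorescence outside mitochondria and organelle thickening independently. Recommend buying if the supplement reproducibly delays a 20% drop in mitochondrial signal without worsening either of those.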